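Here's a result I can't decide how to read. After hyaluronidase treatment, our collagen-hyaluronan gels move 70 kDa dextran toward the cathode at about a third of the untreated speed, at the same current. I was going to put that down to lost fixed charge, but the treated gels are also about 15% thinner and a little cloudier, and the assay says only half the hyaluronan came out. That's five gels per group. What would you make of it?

Lost charge is probably the main cause, but the thinning and cloudiness suggest the collagen has also reorganised. Half the hyaluronan in 85% of the volume leaves about 60% of its charge density, so simple proportionality doesn't get you to a third. Thinning alone should raise the field at fixed current. Losing anionic polymer may also slow large dextrans more than small ones, though not in every gel.

I'd check these in order:

1. Measure the voltage across each gel and compare mobilities, including a sham incubation without enzyme.
2. Run neutral 3 and 70 kDa dextrans in both groups, subtracting field-off spreading. A smaller drop at 3 kDa suggests your threefold overstates the loss of flow.
3. Measure field-off dextran diffusion by FRAP. Slower recovery suggests added hindrance, while unchanged or faster recovery favours reduced electro-osmosis.
4. Wash longer and reassay, since retained fragments can count as hyaluronan without acting as fixed charge.

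If it's still ambiguous, cast gels with half the hyaluronan for comparison. For now, report reduced cathodal transport of 70 kDa dextran with both hyaluronan loss and compaction.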